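One fucose sugar helps a variant of alpha-1-antitrypsin capture the enzyme elastase. Clip the sialic acids off the ends of the sugar chain, and the benefit vanishes with the fucose still attached, probably because it acts by moving those ends. My note from this reading is that keeping the interesting part doesn't guarantee keeping its effect.

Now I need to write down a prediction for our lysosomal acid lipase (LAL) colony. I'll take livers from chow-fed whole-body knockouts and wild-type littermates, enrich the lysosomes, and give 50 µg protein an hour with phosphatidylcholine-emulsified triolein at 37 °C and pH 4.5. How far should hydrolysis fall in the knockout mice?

I've kept enzyme and substrate but discarded most of what surrounds them, and an effect that relies on bystanders weakens when they go. LAL is my fucose, present but unable to show its worth. My sialic acids are the lysosome's negatively charged phospholipids, although their role is established, and I can simply put them back.

Without them, wild-type LAL will be sluggish while other acid lipases keep working in both genotypes. So I may see no fall at all, and be tempted to call LAL redundant. Evidence for a complete tie is limited, and compensation may contribute.

Phosphatidylcholine alone is thus an emulsifier for studying the other lipases. For LAL, I'll sonicate 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol at 3:1 molar and 17 µM bis(monoacylglycero)phosphate. I'll split each preparation between the two emulsions, and count as LAL whatever 20 µM of its inhibitor Lalistat 2 removes. My prediction is a small or absent genotype gap on the neutral droplets, and a wider one on the charged droplets.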